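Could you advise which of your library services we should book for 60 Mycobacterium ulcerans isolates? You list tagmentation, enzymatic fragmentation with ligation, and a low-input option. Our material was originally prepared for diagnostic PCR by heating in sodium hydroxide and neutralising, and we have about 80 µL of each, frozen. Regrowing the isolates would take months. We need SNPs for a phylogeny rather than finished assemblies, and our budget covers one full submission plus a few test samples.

Pilot tagmentation before booking all 60. Although alkali denatures DNA and tagmentation needs double strands, cleaned GenoLyse alkaline extracts of TB cultures can sequence well with Illumina DNA Prep. Your lysates may behave differently, so test them.

1. Choose four lysates spanning strong to weak qPCR signals, since dsDNA Qubit readings may underestimate them.
2. Ethanol-precipitate 20 µL of each with 2 µL of 3 M sodium acetate, redissolve and bead-clean at 1×, keeping the rest frozen.
3. Screen with a roughly 600 bp mycobacterial PCR, then request Illumina DNA Prep.
4. Submit the rest if mapping shows even coverage of about 50× after duplicate removal.

If that fails, bead-clean at 1.8× and test a single-strand method, such as IDT xGen ssDNA & Low-Input, shearing or outsourcing if needed. Ask whether the low-input service accepts single strands. Another fallback is random-primed second-strand synthesis followed by enzymatic fragmentation and ligation, also piloted first. Start regrowing any irreplaceable isolates with weak signals now, and mask IS2404 and IS2606 when calling SNPs.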